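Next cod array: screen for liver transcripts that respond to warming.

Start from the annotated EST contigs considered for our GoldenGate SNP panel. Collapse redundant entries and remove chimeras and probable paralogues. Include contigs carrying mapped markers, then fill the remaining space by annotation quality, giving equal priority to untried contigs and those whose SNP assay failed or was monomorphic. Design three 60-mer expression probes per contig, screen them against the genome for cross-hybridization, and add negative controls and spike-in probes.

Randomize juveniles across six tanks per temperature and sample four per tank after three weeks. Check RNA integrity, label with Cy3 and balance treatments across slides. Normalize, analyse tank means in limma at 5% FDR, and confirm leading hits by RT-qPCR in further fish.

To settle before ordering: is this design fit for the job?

The first thing to size up is whether contigs gathered for genotyping can supply a useful expression screen. A GoldenGate candidate pool plausibly holds a few thousand to ten thousand contigs. At three probes each, we need roughly 10,000 to 30,000 features, which fits common array formats, so mapped markers are unlikely to crowd out everything else. The pool probably favours well-expressed genes and will miss some induced only by heat. That limits coverage, but we are seeking responsive transcripts without claiming a complete inventory.

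Should the failed assays worry us? GoldenGate depends on allele-specific extension and ligation on genomic DNA, where an unsuspected intron or neighbouring variant can ruin the reaction. Our probes read spliced transcripts, so the intron problem disappears. A monomorphic result says nothing about temperature response. The failures that could carry over involve chimeras and paralogues, which the filtering and genome screen already address. Equal priority is therefore reasonable.

Conversely, the mapped contigs certainly contain polymorphisms. One mismatch in sixty bases lowers melting temperature by roughly a degree or two, usually changing signal only modestly. With three probes per contig and fish randomized across tanks, we have little reason to expect genotype to imitate warming. Very abundant liver transcripts might saturate their spots, but that should affect few genes, and the spike-ins help show the usable range.

As for timing, the acute heat shock response rises and fades over hours to days, so three weeks gives us sustained responses, a legitimate target. Six tank means per temperature leave ten residual degrees of freedom for two temperatures. If those means scatter by roughly 0.3 log2 units, the standard error of a difference is about 0.17, and a twofold change stands nearly six standard errors clear.

I am fairly confident the design is fit for this screen and would order it as planned. The remaining risk is mainly missing rare or weakly responding transcripts, which would not undermine the confirmed hits.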